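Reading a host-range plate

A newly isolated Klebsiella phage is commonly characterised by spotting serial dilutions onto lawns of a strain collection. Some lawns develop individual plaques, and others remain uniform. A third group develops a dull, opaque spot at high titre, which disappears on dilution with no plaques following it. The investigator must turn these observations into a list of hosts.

The third group is usually scored as non-hosts, but this misses phages that multiply without forming plaques, sometimes a thousandfold in liquid. Since many zones are non-productive, each pair needs its own test. Infect exponential-phase broth at about 0.1 phage per cell and shake for 24 hours at 37 °C. Titrate cell-free starting and final samples on the propagation strain. Accept the isolate as a host if the rise exceeds titration error and any change in a phage-only control in at least two independent, duplicated experiments. With plates alone, report its status as undetermined.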